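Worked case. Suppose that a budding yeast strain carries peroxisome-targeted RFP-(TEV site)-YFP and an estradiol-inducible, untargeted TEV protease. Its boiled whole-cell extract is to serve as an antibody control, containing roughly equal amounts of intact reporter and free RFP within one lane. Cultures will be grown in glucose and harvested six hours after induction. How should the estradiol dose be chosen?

Uneven loading, the customary worry, is immaterial because the two species are compared within a lane. A subtler feature is that the substrate moves into a compartment able to admit bound enzyme, so product may form on either side of the membrane. TEV protease probably does enter peroxisomes with this reporter. When cleavage is used to time import, those internal cuts can disguise a fast tag as a slow one, and the position of the RFP must be measured instead.

That error arises only when a band is taken as evidence of where or when cutting occurred. Here the goal is an extract of a given composition, and a fragment made inside a peroxisome serves as well as one made outside.

An ordinary blot therefore measures exactly what is wanted. Induce a series of doses, harvest at six hours, probe with anti-RFP, and take the dose at which the two bands are closest in intensity.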